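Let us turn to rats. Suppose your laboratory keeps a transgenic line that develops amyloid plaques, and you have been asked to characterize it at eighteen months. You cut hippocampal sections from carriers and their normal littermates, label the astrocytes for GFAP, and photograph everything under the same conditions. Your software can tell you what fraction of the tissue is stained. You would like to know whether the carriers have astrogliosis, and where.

Picture the tissue before you trust that fraction. Around each plaque, astrocytes make a dense patch of GFAP. In the much larger space between plaques, they may show less than normal. If the loss outweighs the gain, a rat with unmistakable focal gliosis scores below a healthy one. So you measure twice, once counting everything and once counting only the large patches.

Begin with seven or eight matched sections per rat. Draw the whole hippocampus, then the dentate gyrus, the cornu ammonis and its stratum lacunosum-moleculare. You need those subdivisions because one layer can gain staining while the region containing it loses staining.

Put one fixed threshold on your calibrated 8-bit images and measure the positive area in every region. Now keep that mask, because here is the step to remember. Run ImageJ's Analyze Particles on it, with size from 1400 square micrometers to infinity, any circularity, and Masks as the output. Don't use watershed, which breaks patches apart, or fill holes, which pads them. Measure the surviving area in the same regions.

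That size was chosen for mouse sections 40 micrometers thick at 10×. For rats, try it on pilot images, adjust until it rejects most single cells while keeping visible clusters, and commit before comparing groups.

For each animal and region, add up the positive area, divide by the summed region area, and multiply by 100. That is total coverage. Repeat with the surviving area, and you have clustered coverage. Compare genotypes on both, allowing for litter and multiple comparisons, and show both. More clustered coverage without more total coverage points toward focal astrogliosis.

Will your rats show a reversal? Perhaps not. The evidence is thin, and most reports find total coverage increased. Lay your masks over the photographs, reconsider the settings if controls retain big networks, and see whether small changes alter your answer. Finally, co-stain for amyloid before saying that the patches surround plaques.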